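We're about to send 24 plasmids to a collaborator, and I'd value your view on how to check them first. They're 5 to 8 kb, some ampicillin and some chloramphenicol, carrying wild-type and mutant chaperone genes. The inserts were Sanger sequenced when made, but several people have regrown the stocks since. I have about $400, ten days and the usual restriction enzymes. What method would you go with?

I'd send all 24 for nanopore whole-plasmid sequencing. At roughly $15 each, that is about $360, usually with results in a few days, but confirm the price and shipping. Digests generally can't distinguish a point mutant from wild type, and swaps are a main risk after several people have handled the stocks.

1. On days 1 to 3, streak each stock on its antibiotic, grow one colony, and make a miniprep and glycerol stock from the same culture. Use more culture for low-copy plasmids.
2. Submit by day 4 at the provider's requested concentration, often around 30 ng/µL. Measure by fluorescence if possible, since absorbance tends to overestimate.
3. Align each result to its full map, checking the intended mutation, promoter and backbone. Look at the read lengths for dimers or mixtures. Isolated differences in homopolymers or methylation sites may be sequencing errors, so use the spare money for Sanger reads on any that matter.
4. Use the remaining days to replace failures from another colony or the original DNA.

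If the quote is over budget, digest everything, sequence the mutants and any odd-looking plasmids in full, and confirm the wild types with a Sanger read across the mutated positions. Ship aliquots of the very preps you checked, along with their sequence files.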